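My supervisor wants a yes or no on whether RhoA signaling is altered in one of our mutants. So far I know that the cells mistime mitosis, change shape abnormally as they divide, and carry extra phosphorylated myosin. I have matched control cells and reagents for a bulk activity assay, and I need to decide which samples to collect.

Since the defect concerns division, routine cultures alone cannot justify a no. They blend all phases and could bury a difference present only before mitosis. Alongside them I will collect G1/S cells by double thymidine block and, above all, G2 cells after 16–20 hours in approximately 9 µM RO-3306, lysed cold without release. Once DNA profiles confirm matching enrichment, I will compare mutant against control within each group, three separate times. Drug arrest can itself disturb signaling, so I will follow any increase by testing ROCK inhibition on unsynchronized divisions.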